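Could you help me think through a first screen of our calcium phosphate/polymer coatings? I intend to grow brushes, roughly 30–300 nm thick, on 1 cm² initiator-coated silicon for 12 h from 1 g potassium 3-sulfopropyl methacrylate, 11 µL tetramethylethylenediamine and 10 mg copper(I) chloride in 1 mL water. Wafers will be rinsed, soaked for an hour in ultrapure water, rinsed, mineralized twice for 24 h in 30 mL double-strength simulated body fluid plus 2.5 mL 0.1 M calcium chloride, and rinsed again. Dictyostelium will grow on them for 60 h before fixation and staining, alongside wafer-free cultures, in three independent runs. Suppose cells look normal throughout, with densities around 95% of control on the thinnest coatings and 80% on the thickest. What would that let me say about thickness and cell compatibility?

You could say that all the coatings are well tolerated by Dictyostelium over 60 h, with modestly lower cell numbers on the thickest, provided the drop recurs in each run and exceeds your counting scatter. The 95% value is probably indistinguishable from control.

Thicker brushes could hold more catalyst copper, but too little should remain to explain the trend. A 300 nm brush on 1 cm² carries roughly 0.15 µmol of sulfonate, which binds copper weakly. Potassium already outnumbers copper about fortyfold during polymerization, and each mineralization bath supplies roughly 400 µmol of calcium, thousands of times the brush's capacity. Displaced copper is diluted into the bath and discarded, and any trace caught in the mineral should be far below what inhibits this fairly copper-tolerant organism.

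Normal morphology at 80% density suggests a mild effect. Over roughly five to seven doublings, it amounts to only about 5% slower growth, and slightly weaker attachment during fixation would look the same. Both thicknesses are reasonable to take forward into mammalian cell tests.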